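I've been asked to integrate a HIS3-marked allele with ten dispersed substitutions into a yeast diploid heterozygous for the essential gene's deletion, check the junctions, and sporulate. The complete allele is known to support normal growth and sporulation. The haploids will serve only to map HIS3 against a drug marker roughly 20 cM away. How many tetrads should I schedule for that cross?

Dead spores would be the obvious concern, but this allele is harmless. What catches my eye is the set of scattered changes entering beside an intact gene. Such changes can vanish while the marker integrates correctly, probably through repair or recombination with the wild-type copy. Someone testing those sites could then credit normal growth to a mutant they never had, and would need to sequence the haploid.

My strains may lose sites too. But I'm measuring where HIS3 sits, which is the same with ten substitutions or none, and junction PCR establishes that. I'll build them as usual and dissect about 100 tetrads from the cross, which should give a standard error of roughly 3 cM.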